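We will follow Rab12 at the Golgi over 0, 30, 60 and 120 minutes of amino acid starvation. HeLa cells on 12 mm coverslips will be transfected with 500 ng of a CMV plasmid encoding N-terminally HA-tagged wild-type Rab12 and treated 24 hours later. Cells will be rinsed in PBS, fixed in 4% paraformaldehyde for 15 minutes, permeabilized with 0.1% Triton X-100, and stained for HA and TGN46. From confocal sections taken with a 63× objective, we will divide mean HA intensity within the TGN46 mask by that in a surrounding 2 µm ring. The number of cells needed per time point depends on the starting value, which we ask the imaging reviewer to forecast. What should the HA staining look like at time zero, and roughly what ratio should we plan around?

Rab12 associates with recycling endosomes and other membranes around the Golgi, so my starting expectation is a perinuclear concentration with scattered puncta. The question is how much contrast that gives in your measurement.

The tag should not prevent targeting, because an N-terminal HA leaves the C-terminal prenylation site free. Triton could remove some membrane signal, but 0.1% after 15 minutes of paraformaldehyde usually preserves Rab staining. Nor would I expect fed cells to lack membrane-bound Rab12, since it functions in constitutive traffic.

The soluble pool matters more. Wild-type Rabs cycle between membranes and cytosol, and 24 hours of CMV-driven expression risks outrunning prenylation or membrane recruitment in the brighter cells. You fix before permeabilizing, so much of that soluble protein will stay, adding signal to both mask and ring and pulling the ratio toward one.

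Does anything in the measurement take that shared signal away again? Confocal sectioning rejects light from other planes, but cytosol lies between the TGN membranes within the plane, and dividing by the ring does not subtract it. Correctly targeted Rab12 could therefore be almost invisible if the soluble pool is large enough.

Nothing in your protocol gives the relative sizes of the pools, and for the outcome I can rely only on limited experimental evidence. With direct fixation, overexpressed Rab12 tends to give a cytoplasmic haze without a distinct Golgi, even with the tag at the N terminus. Removing the cytosol before fixation uncovers the Golgi pool. Results are mixed between laboratories, so this may not hold in your hands.

My forecast is mostly diffuse HA staining, with a planning ratio of about one. Test it on untreated cells first, fixing one coverslip as planned and extracting another beforehand with 40 µg/mL digitonin for five minutes on ice, followed by buffer washes. Leave nuclear pixels out of the ring, since they could inflate the ratio. If extraction reveals a Golgi signal that direct fixation hides, adopt it for all four time points and calculate the cell number from that coverslip's mean and variability.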